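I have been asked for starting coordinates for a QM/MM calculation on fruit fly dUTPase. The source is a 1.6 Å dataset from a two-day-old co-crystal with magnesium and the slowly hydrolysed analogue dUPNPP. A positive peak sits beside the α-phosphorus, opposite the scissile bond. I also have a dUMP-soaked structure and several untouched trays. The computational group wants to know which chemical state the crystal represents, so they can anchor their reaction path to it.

I should let those trays react to completion and use their crystals as my product reference before sending any coordinates. My dataset may be a substrate/product mixture, and testing that requires product made in place. Attack inverts the phosphorus, and the new oxygen can stay on the attack axis even without ordered magnesium or leaving group. Soaked dUMP may relax away from that site. Using it could leave my peak unexplained, and I might hand over a pentacovalent species that was never there.

So I will add no fresh analogue, collect several ages, and look for omit maps with a clear monophosphate and no β- or γ-phosphate. I will build that phosphate from density, starting ligand-free, in several crystals. Then I can refine the original data as tetrahedral substrate at q and this product at 1 − q, estimating q from the leaving group.

Evidence for the retained pose comes from one enzyme, so I will overlay both references on my peak. If the mixture explains it, the group gets separate reactant and product coordinates.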